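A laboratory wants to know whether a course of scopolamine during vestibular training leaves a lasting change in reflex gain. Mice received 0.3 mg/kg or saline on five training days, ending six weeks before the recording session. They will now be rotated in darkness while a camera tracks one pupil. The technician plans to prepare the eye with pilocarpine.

Gain equals eye amplitude divided by table amplitude. Eye amplitude comes from pupil position, which requires a pupil small enough to outline. Darkness widens it, and pilocarpine narrows it through muscarinic receptors on the sphincter. If scopolamine occupies those receptors during recording, the adrenergic dilator needs weakening too, by adding brimonidine/timolol in all groups. Here the last injection was six weeks earlier, so the drug has long cleared and the receptors are free. It follows that pilocarpine alone should suffice. Give it to both groups, calibrate and record as planned.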